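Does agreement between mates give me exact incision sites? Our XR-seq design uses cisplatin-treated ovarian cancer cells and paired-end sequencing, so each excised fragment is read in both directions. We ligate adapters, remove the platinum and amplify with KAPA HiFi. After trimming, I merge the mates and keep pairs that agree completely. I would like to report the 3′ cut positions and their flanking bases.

Best answer: No, because both mates describe the same PCR product, which may already be shortened. When 3′ ligation fails, the primer can still bind a stretch of insert that resembles the beginning of the adapter. That stretch is later trimmed off. Both mates then agree on an end too near the adduct, and the lost bases masquerade as a downstream cutting preference.

Take each merged alignment and extract three reference bases past its 3′ end, oriented to the excised strand. Tabulate, by insert length, the share matching your adapter's first three bases. The chance expectation is their background frequencies multiplied together, usually 1–2%.

If the share clearly exceeds that, most of all in short inserts, exclude matching inserts of all sizes. Don't add bases back, since you cannot know how many were lost. Apply the same rule to your background sites. Without enrichment, skip the filter.

The cytosine deamination check used for cyclobutane dimers won't work for cisplatin. Evidence on alternative polymerases is thin, so test any replacement on a matching synthetic fragment lacking the adapter.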